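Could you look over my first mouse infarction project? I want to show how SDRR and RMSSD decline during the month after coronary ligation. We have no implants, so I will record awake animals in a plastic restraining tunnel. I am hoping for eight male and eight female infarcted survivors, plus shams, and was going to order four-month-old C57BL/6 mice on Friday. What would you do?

Order C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, instead. In a tunnel, C57BL/6 variability is likely to be so low already that infarction scarcely changes it. Hybrids offer three to four times the starting value and a fall of roughly 60–80%.

Not every lab gets the same result, so begin with a few of each strain. Acclimatise them as you intend to later, record for ten minutes, and confirm a severalfold hybrid advantage. Then inject atropine (0.5 mg/kg) and propranolol (1 mg/kg) intraperitoneally and record ten minutes afterwards. The advantage should vanish if it is autonomic.

Use the pilot's scatter to check that sixteen survivors would detect a more modest fall, since the effect against shams is uncertain. Plan on about half dying after ligation. At 2.5 males or two females per survivor, your target needs 20 males and 16 females, with shams on top.

Compare the groups on days 3, 7, 14 and 28, because surgery and buprenorphine distort day 1. Even if heart rate stays steady, autonomic tone may have changed.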